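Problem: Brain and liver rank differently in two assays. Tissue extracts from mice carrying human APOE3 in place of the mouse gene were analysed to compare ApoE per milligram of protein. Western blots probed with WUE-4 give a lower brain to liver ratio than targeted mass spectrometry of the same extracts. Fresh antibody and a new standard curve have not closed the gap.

Suspect unequal sialylation between the tissues. Sialic acid weakens WUE-4 detection even of denatured ApoE, which no standard curve repairs. This is known from cultured liver cells, so test it in your tissues. Prepare SDS-free extracts and incubate equal portions with and without neuraminidase at 37°C, starting with an hour and extending until the signal stops rising. Blot the pairs together and sum each lane's ApoE bands. Recalculate the tissue ratio from the enzyme-treated lanes. If complete digestion changes both tissues by the same factor, look elsewhere for the discrepancy.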